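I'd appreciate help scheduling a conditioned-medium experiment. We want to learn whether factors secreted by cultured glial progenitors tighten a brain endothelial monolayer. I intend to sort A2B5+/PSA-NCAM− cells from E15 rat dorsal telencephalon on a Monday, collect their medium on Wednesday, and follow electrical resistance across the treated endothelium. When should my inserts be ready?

Have them ready for the following week. Your first Wednesday's medium would come from a culture that started as roughly three quarters neurons, because some dorsal telencephalic neurons carry A2B5 and pass your sort. You couldn't attribute a resistance change to progenitors.

Plate Monday's cells on fibronectin/laminin in DMEM-F12 containing Bottenstein–Sato additives and 10 ng/mL bFGF. Give them seven days and two passages, which leaves neurons undetectable by staining. On the second Monday, stain a sample, expecting A2B5, nestin and Sox2 without βIII-tubulin. Start conditioning then, and treat your inserts on the second Wednesday.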